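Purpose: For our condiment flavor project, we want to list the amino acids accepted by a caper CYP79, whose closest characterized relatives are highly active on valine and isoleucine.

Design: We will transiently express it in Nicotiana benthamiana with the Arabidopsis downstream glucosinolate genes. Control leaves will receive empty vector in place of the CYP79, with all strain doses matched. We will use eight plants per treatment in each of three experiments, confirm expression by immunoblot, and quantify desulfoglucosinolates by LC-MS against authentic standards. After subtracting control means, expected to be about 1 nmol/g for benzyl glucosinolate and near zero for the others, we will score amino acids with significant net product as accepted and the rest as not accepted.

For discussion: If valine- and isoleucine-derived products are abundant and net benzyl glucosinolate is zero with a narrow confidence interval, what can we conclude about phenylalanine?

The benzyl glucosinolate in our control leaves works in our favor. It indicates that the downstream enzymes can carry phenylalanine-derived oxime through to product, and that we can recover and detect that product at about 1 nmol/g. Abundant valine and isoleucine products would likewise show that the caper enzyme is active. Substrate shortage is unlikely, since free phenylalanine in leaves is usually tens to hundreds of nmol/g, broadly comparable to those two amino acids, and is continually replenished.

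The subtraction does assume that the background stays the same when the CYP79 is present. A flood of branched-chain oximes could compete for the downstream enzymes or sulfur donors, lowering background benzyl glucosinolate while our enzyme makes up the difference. Could our design tell if that had happened? The empty-vector leaves never experience that flood, so they cannot show how much the host contributes when an active CYP79 is present. Anything from none to all of the measured benzyl glucosinolate might come from the caper enzyme. A narrow interval establishes that the totals agree, and more plants would do nothing to identify the source. The amount is small beside the main products, but a minor substrate still belongs on a list of accepted amino acids, and subtraction risks erasing it.

Phenylalanine would therefore remain unresolved, while valine and isoleucine could be scored as accepted. We should present the raw amounts for both treatments and settle the question away from the leaf's background, by offering phenylalanine alone to yeast microsomes containing the enzyme and measuring its oxime. Empty-vector microsomes would provide the blank, and a parallel reaction with valine would show that the preparation is active.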